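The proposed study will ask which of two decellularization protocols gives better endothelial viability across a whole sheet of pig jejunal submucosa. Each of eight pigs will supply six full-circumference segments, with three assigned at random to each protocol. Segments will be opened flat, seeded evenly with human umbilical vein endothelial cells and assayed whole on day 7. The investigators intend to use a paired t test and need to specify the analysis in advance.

A hasty comparison on this tissue can credit a protocol with an advantage that belongs to location. Smooth and wrinkled regions run alongside each other, and endothelial cells can survive much better on the smooth one. The error arises when protocols receive different lengthwise strips, or when their readings are taken from different regions.

Here, every segment spans the circumference and is assayed whole. Both regions therefore contribute to both protocols, and the reading matches the whole-sheet question. The ordinary paired analysis is appropriate.

We will average the three segments for each protocol within each pig, then subtract one protocol's mean from the other's. The test statistic will be the mean of the eight differences divided by its standard error, which is their standard deviation divided by √8. It has seven degrees of freedom.

We will report the mean difference with its 95% confidence interval and interpret it as whole-sheet performance. The study will proceed as designed, without additional groups.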